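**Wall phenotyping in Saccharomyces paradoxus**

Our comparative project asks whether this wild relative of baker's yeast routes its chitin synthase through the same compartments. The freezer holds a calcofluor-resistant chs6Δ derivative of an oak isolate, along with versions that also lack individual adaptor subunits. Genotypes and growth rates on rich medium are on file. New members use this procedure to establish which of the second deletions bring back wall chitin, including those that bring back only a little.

1. Start with synthetic complete plates at 50 µg/mL calcofluor. In S. cerevisiae, YPD can conceal small chitin gains at this concentration, and doubling it can inhibit trafficking mutants with no gain.
2. Sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Cool, add 100 mL sterile 0.7 M potassium phosphate at pH 7.0, then add the dye. The buffer keeps it dissolved.
3. Pour dye-free plates too, to expose ordinary growth defects.
4. Calibrate on a small batch, because these conditions rest on limited evidence from one S. cerevisiae background. Try chs6Δ apl6Δ as the weak positive and chs6Δ apl1Δ as the nonspecific control, checking their chitin since their roles may differ here. Use the least dye that inhibits the former relative to chs6Δ and spares the latter.
5. Spot tenfold dilutions beside wild type and chs6Δ, and inspect on days two and three at 30°C.
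6. Assay chitin in sensitive and borderline strains, because only a measured increase demonstrates restoration.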